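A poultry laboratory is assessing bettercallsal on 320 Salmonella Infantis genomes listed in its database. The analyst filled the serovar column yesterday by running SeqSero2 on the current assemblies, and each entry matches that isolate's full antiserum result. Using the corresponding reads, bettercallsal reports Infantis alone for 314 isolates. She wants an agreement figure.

**When can database serovars distort such an assessment?**

They mislead when calls computed elsewhere fail to reproduce locally, so that another tool is blamed for doubtful labels. Such conflicts need antigen-gene trees and genome clustering.

**Does that apply here?**

It does not. These entries are her own run on the current data, and serology supports them, so there are no inherited calls to recheck.

**What should she report?**

She should use the column as it stands, report 314/320, or about 98% agreement for these Infantis isolates, and review the six discrepancies routinely.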